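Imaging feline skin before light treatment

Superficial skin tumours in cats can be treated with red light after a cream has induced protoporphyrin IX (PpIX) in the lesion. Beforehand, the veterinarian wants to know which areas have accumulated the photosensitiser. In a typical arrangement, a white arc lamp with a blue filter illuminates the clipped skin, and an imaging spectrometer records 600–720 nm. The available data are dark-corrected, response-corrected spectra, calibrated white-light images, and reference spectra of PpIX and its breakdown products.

Two backgrounds lie beneath the porphyrin signal. The skin's own fluorescence fades toward longer wavelengths, whereas reflected lamp light that escaped the filter can grow. Their balance changes from place to place, so **the baseline must be free to tilt either way**. A baseline allowed only to fall leaves the rising component in the residuals and fitted amplitudes. Precision suffers, and weak uptake is likely to read low.

**Fitting.** Describe each spectrum as

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60.

The PpIX amplitude a and the amplitudes cₖ of the photoproducts Pₖ are nonnegative. Both baseline coefficients are unrestricted.

**Checking.** Examine what the fit leaves behind on untreated skin, shiny spots and porphyrin-free phantoms. Only systematic structure justifies a curved term or a recorded leakage spectrum. The size of the low bias is not established, but it can be estimated by adding a known peak to blanks and fitting with and without the slope restriction.

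**Detection.** With design matrix A and residual variance s², the coefficient covariance is s²(AᵀA)⁻¹. From it, obtain the 99.99% confidence half-width h of a, roughly four standard errors. Display each pixel at opacity max(0, 1 − h/a), leaving it transparent when a is zero. Blood-rich skin has a poorer detection limit than pale skin, so no single concentration threshold suits both.

**Quantification.** Divide the amplitude by Rx·Rm^p, where Rx is reflectance at 465–485 nm and Rm is reflectance at 625–645 nm. Phantoms covering realistic absorption and scattering supply p, the bounds on the correction and the concentration scale. The correction is unreliable below roughly 1% blood.

**Validation.** Accept a dilution as detectable when its contrast-to-noise ratio against a matched blank exceeds three, and cross-check with a contact probe. These checks matter because the procedure comes from limited surgical use. It measures photosensitiser and does not diagnose tumour.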